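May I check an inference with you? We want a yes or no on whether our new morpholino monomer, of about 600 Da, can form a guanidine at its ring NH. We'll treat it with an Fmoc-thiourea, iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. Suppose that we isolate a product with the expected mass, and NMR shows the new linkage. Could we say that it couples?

Yes, though your mixture does contain two components able to consume one intermediate, and that ordinarily makes the intended one look worse. TMP, for all its bulk, takes carbodiimide away from morpholino amines and forms major side products. Anyone seeking a good yield would use excess N-ethylmorpholine.

You are asking only whether the linkage can form. Competition can shrink the amount of your product, but it cannot create it. Nor could the TMP adduct pass for it, since that adds 107.16 Da to the thiourea, while your monomer adds about 566 Da. Run the reaction as planned. If the mass and NMR agree, report that the monomer couples at its ring NH.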